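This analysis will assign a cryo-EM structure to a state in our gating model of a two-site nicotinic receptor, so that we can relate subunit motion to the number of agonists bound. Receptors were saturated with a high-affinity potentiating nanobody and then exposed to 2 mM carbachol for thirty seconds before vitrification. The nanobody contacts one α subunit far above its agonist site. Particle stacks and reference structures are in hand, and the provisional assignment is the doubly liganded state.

A closed pocket need not contain agonist. A potentiator supplied first may remotely close the contacted subunit's lid and exclude otherwise saturating ligand. We will therefore predict a singly liganded receptor, vacant where the contacted α supplies the lid.

After symmetry-free refinement, we will view both pockets at a contour showing strong carbachol density in the uncontacted one, requiring similar side-chain definition. Because precedent is slight, we will test whether carbachol-first grids fill the suspect site. State assignment will follow ligand density, allowing for undetected low occupancy, and closure at a vacant site will not count as binding.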